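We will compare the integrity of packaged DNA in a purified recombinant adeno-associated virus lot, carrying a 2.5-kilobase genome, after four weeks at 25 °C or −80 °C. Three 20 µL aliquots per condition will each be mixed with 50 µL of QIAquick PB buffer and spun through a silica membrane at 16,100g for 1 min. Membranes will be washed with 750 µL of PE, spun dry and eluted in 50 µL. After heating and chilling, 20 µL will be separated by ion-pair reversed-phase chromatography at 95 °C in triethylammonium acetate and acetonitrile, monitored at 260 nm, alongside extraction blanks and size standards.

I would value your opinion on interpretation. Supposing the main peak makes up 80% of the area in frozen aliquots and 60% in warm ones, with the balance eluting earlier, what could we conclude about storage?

A genome held at −80 °C experiences almost no chemistry, apart from whatever accompanies freezing and thawing. Its counterpart at 25 °C spends four weeks in liquid, where it may lose purines, break or escape its capsid. Both then meet the guanidinium in PB, which unfolds capsids and inactivates nucleases. Within minutes the DNA is bound, washed and eluted, with little risk of shearing so short a strand.

Capsid protein could accompany it, but most is lost in the flow-through and wash. Protein also absorbs roughly twentyfold or more weakly than DNA per unit mass at 260 nm. Moving the main peak from 80% to 60% by contamination would require extra absorbance equal to a third of the original total. That would take something like the whole protein content of the filled capsids, carried over only in warm samples, which is implausible.

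The strand is next heated, chilled and left awaiting injection. It may find a complementary partner during that wait, but the 95 °C column separates them again. Heat could itself break some strands, although minutes near neutral pH should cause limited cleavage, and both groups receive the same exposure. It may contribute to the frozen samples' 20% early material and convert abasic sites acquired in storage into breaks, but those sites are still storage damage. Shorter pieces then pair with fewer triethylammonium ions and elute earlier.

The supported conclusion is that four weeks at 25 °C reduced DNA integrity relative to −80 °C. The full-length share of recovered DNA fell by 20 percentage points, or a quarter, with a matching rise in shorter material that the standards can size. These are approximately mass fractions. Because extraction collects DNA from both inside and outside capsids, they do not establish whether breakage preceded or followed any escape, nor how much potency was lost.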